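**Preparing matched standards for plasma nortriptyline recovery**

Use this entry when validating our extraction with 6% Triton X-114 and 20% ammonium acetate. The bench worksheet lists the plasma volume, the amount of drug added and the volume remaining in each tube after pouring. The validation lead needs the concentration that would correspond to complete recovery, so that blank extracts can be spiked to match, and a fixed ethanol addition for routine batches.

1. **Count the layers in a freshly spun plasma blank.** This recipe can put aqueous liquid on both sides of the viscous surfactant. The pattern is not widely documented, so confirm it by eye.
2. **Pour off the top layer.** This completes the separation only if the surfactant is at the bottom.
3. **Slowly remove any bottom aqueous layer through a microsyringe.** This step matters most, because retained liquid adds salt and inflates the volume on which the standards and ethanol addition are based.
4. **Re-spin, check for water, and measure the extract.** Replace worksheet values obtained by pouring alone, since they may include two phases.
5. **Set the ethanol addition from this volume, Vs.** A D-fold dilution needs about (D − 1) × Vs. Complete recovery corresponds to the amount of drug added divided by the final volume.
6. **Spike identically isolated and diluted blanks to that concentration.** Recovery is the response of samples spiked before extraction divided by that of these standards. Evaluate matrix effects separately, because this ratio cancels them.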